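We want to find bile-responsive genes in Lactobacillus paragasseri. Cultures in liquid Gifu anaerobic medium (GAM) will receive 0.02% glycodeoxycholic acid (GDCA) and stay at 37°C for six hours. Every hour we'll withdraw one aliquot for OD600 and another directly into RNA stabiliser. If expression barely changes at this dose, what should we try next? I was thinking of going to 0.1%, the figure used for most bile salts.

Most people would worry about transcripts decaying during harvest, but your immediate stabilisation takes care of that.

I would look instead at raising an additive's concentration in a culture that you must keep drawing from. A higher dose can affect the physical state of the medium along with the cells. If that change develops slowly, the experiment starts normally and becomes unsampleable after you have committed to it.

For you, both the RNA and the density readings depend on those aliquots. You could lose the late harvests, or collect unrepresentative material and interpret its differences as a late stress response. Nobody can say in which direction the numbers would move.

The step you propose lands on a reported problem: liquid GAM with 0.1% GDCA can gradually become solid. There is little evidence about it, and neither the cause nor the timing is known, so don't count on beating it by harvesting early. Try 0.05% next, since that supports six hours of sampling. Before spending anything on RNA, incubate tubes with and without your strain for the full period, and tilt and pipette them hourly. Reduce the dose and repeat if they thicken. If a different bile salt would serve your question, taurodeoxycholic acid has the same core but can be used at 0.1%, as can glycocholic and taurocholic acids.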